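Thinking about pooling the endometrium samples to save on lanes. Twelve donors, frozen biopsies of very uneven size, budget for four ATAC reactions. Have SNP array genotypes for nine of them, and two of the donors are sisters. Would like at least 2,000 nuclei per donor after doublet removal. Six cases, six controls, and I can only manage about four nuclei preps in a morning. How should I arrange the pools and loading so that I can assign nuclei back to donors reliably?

I'd run four pools of three donors, one pool per morning, so nuclei go straight into transposition.

- Put one ungenotyped donor in each of three pools, where they can be identified by elimination, and separate the sisters.
- Make two pools with two cases and one control, and two with the reverse. Spread cycle phases across them as well as you can.
- Prep each biopsy separately, count with a fluorescent stain, and pool equal numbers of nuclei. Cut down large biopsies, and practise on spare tissue before thawing the smallest.
- Assuming standard 10x ATAC, target 10,000 recovered nuclei per reaction, which means loading about 15,000. Allowing for 8% doublets and 20% QC loss leaves roughly 2,400 per donor, so even pooling matters.
- Sequence to at least 25,000 read pairs per nucleus. Demultiplex with cellsnp-lite and Vireo, which handles partly genotyped pools. Impute the arrays first, on the matching genome build, since few array SNPs fall in peaks. Add AMULET to catch same-donor doublets.

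Save a scrap of each biopsy for DNA, so you can genotype any ambiguous donor later. Keep each morning's fourth prep slot for redoing a poor extraction.

Pools of six, each loaded twice, would separate donor from batch effects better, but only choose that if a colleague can share the preps.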